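Why would a synapse that should tire during a loud sound hardly weaken at all? In some mice, auditory neurons fire rapidly even in silence, and this has probably worn transmission down before the sound begins. Physiologists therefore look for quiet cells. In general, a stimulus shows its full effect only against a baseline that lacks it.

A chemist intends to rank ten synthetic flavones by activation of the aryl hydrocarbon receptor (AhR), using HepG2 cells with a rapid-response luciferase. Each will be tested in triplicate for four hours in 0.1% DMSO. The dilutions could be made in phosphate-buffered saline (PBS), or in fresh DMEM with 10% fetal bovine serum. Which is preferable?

The diluent sets the resting state, and one that stimulates the target leaves less for a sample to add. Cells in DMEM are like the restless neurons, because the medium itself activates AhR. The flavones, like the sound, would appear to do too little, and useful compounds could be dropped.

PBS is the better choice. DMEM can lift the baseline some 200–300 times higher, despite dark storage. Bovine serum may cut that by a third on one day and almost entirely on another, so no fixed correction works. Seed in normal medium, rinse the next day, and add 100 µL of treatment per well in warm calcium- and magnesium-free PBS. Check attachment after four hours, and divide by vehicle in PBS. Rankings can invert between fluids, so retest the main contenders in pure adult human serum before choosing among them.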